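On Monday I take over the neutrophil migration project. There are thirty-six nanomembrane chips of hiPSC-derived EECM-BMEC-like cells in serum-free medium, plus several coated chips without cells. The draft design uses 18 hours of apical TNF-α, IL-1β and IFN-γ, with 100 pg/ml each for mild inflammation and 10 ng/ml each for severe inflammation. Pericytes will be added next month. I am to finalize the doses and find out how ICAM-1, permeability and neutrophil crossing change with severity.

The arm labeled mild is 100 pg/ml of three cytokines together, which already costs these serum-free monolayers cells. The severe arm is a hundred times that. As drafted, I would probably compare two damaged membranes, with holes that could flatten the chemoattractant gradient. Neutrophil crossing can rise at just 1 pg/ml, so there is room to go far lower.

1. I will divide the chips among 0, 1, 10, 25, 50 and 100 pg/ml each, retaining the medium, the apical delivery and the 18 hours.
2. Before dye or fixative touches them, I will view every membrane from end to end in phase contrast and log gaps as below or above one cell's size. Every later readout depends on this record of coverage.
3. An unbroken sheet may still leak, so lucifer yellow goes on for 60 minutes. I will calculate Ps = Ct·V/(Ci·t·A), where Ct and V are the concentration and volume collected, Ci is the concentration applied, t is time and A is membrane area. My coated blanks supply Pm for the correction 1/Pe = 1/Ps − 1/Pm.
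4. After checking that untreated Pe is around 0.4 × 10⁻³ cm/min, I will call chips tight up to 0.6, leaky up to 1.5 and disrupted beyond that, on the same scale. Those too damaged to measure get their own column, because dropping them would hide injury.
5. I will express ICAM-1 relative to controls from that day and count nuclei in the same fields.
6. If the pilot agrees, fresh chips will get 10 pg/ml for neutrophil trafficking and about 25 pg/ml for barrier failure, where permeability should roughly triple.

These targets derive from one line and one platform, so our cells have the last word. Next month's pericytes will not justify a higher dose. They may reduce neutrophil crossing, but I should not expect them to prevent leakage.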